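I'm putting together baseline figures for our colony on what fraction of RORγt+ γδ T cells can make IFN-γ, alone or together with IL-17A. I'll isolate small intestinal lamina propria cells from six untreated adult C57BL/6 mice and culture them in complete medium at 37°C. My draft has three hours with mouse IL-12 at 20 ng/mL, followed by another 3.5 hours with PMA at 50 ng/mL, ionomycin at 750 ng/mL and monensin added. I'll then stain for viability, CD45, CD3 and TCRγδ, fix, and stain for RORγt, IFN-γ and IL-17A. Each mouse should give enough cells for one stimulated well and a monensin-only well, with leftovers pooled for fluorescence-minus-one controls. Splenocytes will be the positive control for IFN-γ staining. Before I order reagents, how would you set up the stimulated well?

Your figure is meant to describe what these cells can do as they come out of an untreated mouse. This population has a quirk, suggested by limited experimental evidence rather than deduced from first principles, that makes the figure easy to underestimate. Gut RORγt+ γδ cells that can make IFN-γ show hardly any with PMA and ionomycin alone, so you are right to prime them. However, IL-12, the textbook choice, tends to bring out fewer producers than IL-23, and most of those it misses make IL-17A too. You would risk both a low total and a balance tilted toward single producers. The cells may respond this way because they keep the IL-23 receptor while acquiring Tbet, though that explanation is unproven and the size of the difference is not well established.

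Set up each stimulated well with mouse IL-23 at 40 ng/mL in complete medium for three hours. Only then add monensin, as GolgiStop at 1 µL/mL, together with PMA at 50 ng/mL and ionomycin at 750 ng/mL, and continue for 3.5 hours. Report IFN-γ with and without IL-17A, less the monensin-only background, as the response to this particular stimulus. Your timings and staining panel can stay, so the only change to the order is IL-23 instead of IL-12.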